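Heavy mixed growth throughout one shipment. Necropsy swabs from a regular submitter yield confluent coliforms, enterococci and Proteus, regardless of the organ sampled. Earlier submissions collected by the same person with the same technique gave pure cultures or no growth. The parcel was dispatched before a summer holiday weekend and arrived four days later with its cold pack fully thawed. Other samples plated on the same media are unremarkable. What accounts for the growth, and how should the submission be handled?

The growth is almost certainly overgrowth in transit. Four days with failed cooling in summer allows a few gut or post-mortem organisms to multiply to confluence, while fastidious pathogens die or are obscured. The submitter's record and the unremarkable companion plates argue against technique or media, although a long interval between death and necropsy could have contributed.

- Report the cultures as mixed growth consistent with overgrowth, recording the delay and arrival condition and stating that infection cannot be excluded.
- Omit susceptibility testing on this flora, since the results would mislead treatment.
- Contact the submitter promptly for retained chilled or frozen tissue, or fresh samples from another untreated case.
- If nothing can be replaced, pursue specific suspects only. Salmonella enrichment remains worthwhile, and colistin and nalidixic acid blood agar may recover streptococci. Targeted PCR can detect organisms that have died.
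- Request histology on any fixed tissue, since bacteria accompanied by inflammation support infection during life.

Future swabs should travel in Amies transport medium, in an insulated box with several frozen packs, by overnight courier early in the week. Before a holiday, they are better held at 4 °C at the source, with duplicate tissue frozen. It is worth telling the submitter that the delay was responsible, so that a sound technique is not changed.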